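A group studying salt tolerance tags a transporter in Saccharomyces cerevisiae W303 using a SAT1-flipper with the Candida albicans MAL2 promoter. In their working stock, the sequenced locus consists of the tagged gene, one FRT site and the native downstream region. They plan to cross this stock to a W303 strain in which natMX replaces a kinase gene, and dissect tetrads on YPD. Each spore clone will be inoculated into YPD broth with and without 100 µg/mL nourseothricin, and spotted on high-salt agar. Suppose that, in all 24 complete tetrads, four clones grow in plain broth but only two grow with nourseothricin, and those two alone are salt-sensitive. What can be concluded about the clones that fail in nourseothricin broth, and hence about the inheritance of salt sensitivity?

The first thing to settle is how many sources of nourseothricin resistance enter this cross. SAT1 and natMX both protect against the drug, so a retained flipper would make resistance an ambiguous marker.

The flipper was designed for Candida, where maltose induces the recombinase, and W303 generally uses maltose poorly. That could make you doubt excision. But the working stock has been sequenced, and a single FRT site followed by native downstream DNA is exactly the excised product. However inefficient that step was, it happened.

A stray SAT1 copy elsewhere is also unlikely. If it segregated independently of natMX, many tetrads would contain three or four resistant spores, whereas all 24 contain two. Nor are the failing clones dead or generally unfit, since they grow in plain broth. Poor inoculation or an excessive drug dose would hardly eliminate exactly two clones every time, always the salt-tolerant pair.

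Those clones can therefore be read as lacking natMX and carrying the intact kinase gene. Salt sensitivity segregates two to two with the deletion, with no recombinants among 96 spores.

The drug says nothing about which spores inherited the now unmarked transporter tag. Unless the two genes are linked, it should be present in about half of each class, which argues against the tag either causing sensitivity or being required for it at this salt concentration. The shared W303 background makes other segregating differences less of a concern, although a secondary mutation close to the deletion, or an effect of the cassette on a neighbouring gene, would travel with the marker.

I would conclude with high confidence that the clones failing in nourseothricin are viable, kinase-intact segregants with neither resistance gene, and that salt sensitivity is inherited as a single locus tightly linked to the kinase deletion. Loss of the kinase is very probably the cause. Before stating that as fact, put the wild-type gene back into a sensitive segregant and check that salt tolerance returns.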